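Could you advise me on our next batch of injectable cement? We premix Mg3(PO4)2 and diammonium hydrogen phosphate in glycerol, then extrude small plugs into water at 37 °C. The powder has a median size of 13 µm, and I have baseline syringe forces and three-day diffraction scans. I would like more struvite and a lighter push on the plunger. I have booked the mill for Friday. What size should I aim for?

Keep most of it at 13 µm. Milling everything finer is unlikely to improve conversion and can replace nearly all your struvite with dittmarite, which needs less water. Fines apparently hinder water entry, even into small plugs, and can also stiffen injection.

On Friday, wet-mill just a quarter to 3–4 µm in ethanol, dry it and blend it back. This should ease the push but will cost some struvite. Evidence is limited, so compare force and phases against your current paste at equal loading, and keep the fewest fines you can comfortably inject.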